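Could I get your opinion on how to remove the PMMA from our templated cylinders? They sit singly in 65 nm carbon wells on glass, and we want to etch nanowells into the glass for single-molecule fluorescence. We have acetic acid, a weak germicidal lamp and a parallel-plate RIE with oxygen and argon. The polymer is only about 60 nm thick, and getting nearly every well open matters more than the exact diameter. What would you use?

I'd use UV followed by acetic acid, then an oxygen RIE. The wet step removes PMMA while preserving your thin polystyrene mask, and the plasma clears any brush or polystyrene beneath the cylinders, which is what usually keeps wells closed.

A weak lamp is fine provided it emits at 254 nm. Put the sample a few centimeters away with no glass or plastic lid between, ideally under nitrogen. Aim for a few J/cm², which takes about an hour at 1 mW/cm². If you can't measure the output, try 30 minutes, 2 hours and overnight, with a plain PMMA film alongside to confirm that it clears. Soak in glacial acetic acid for 10 minutes, rinse in water and blow dry.

For the RIE, start around 10 to 20 mTorr and 30 to 50 W, since low pressure keeps the etch directional. Measure the rate on blanket polystyrene, then remove about 5, 10 and 20 nm on separate pieces. If your walls prefer polystyrene, as with a styrene-rich brush, try 30 and 40 nm too. The glass may still attract a PMMA layer, whose attached polystyrene can form a plug tens of nanometers thick under the cylinder. A cross section would show whether yours does. Because yield matters most, go slightly beyond the shortest time that opens everything, accepting wider holes. Oxygen also attacks the carbon, so check that enough mask remains.

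If the lamp proves useless, acetic acid alone can open pores by drawing PMMA onto the surface, though it needs more plasma cleanup. An entirely dry etch in argon with a little oxygen is better if wet processing lifts the film. However, PMMA etches only about twice as fast as polystyrene, so you could lose half your mask.

Judge success by etching a test piece, stripping the mask and counting pits by AFM or SEM, since dark dots in the polymer can still be blind holes. If extra oxygen doesn't recover the missing wells, look at template size and overfilling.

The glass itself will need a fluorine chemistry such as CHF3 or CF4, so arrange that if your RIE only has oxygen and argon. Fused silica etches much more cleanly than ordinary coverslip glass.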